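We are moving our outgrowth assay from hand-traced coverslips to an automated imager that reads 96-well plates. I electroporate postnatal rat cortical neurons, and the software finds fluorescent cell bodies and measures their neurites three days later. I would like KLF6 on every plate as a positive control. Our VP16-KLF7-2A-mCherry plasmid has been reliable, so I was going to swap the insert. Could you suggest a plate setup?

Change the construct before you lay out the plate. Although VP16-KLF7 tolerates that vector, KLF6 placed ahead of 2A-mCherry can lose most of its growth effect. The imager would find plenty of red cells, but your positive control might barely rise above baseline.

1. Put wildtype KLF6, untagged and ending in its stop codon, under a CMV promoter. Use EBFP in that backbone for the negative wells.
2. Electroporate one part separate EGFP plasmid with four parts KLF6 or EBFP plasmid, holding total DNA constant.
3. Use pups about a week old, since vigorous growth in younger neurons can obscure the response.
4. Have the software select green cells and trace their βIII-tubulin. Pool wells to reach at least 200 neurons per condition, and compare culture means across three or more litters.
5. Stain spare wells to verify that green cells have elevated KLF6.

Evidence for the 2A penalty is limited to that one configuration. If you still want a single plasmid, plate it beside untagged KLF6 and adopt it only if their gains over control nearly match.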